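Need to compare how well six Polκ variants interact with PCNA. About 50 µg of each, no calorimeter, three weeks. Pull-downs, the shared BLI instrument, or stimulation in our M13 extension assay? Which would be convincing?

I would make M13 stimulation the main comparison and support it with BLI. Your assay already works and uses very little protein, but it measures function, so a claim about binding needs the second method. Pull-downs are least convincing because Polκ binds PCNA weakly and complexes are lost during washing.

In week one, titrate each variant without PCNA, from about 0.5 to 20 nM, and choose amounts that extend 10 to 20% of primers. Then compare time courses with and without 50 nM PCNA trimer, keeping RPA, RFC, ATP and storage buffer constant. Include wild type, a mutant of the internal PIP box if available, and a reaction without RFC. Stimulation depends on that box, beside the catalytic domain, so rely on binding to compare variants in the C-terminal PIP box. Report basal activity and fold stimulation from three independent runs, so that catalytic defects are not mistaken for interaction defects. If stimulation is small, try 100 to 150 mM salt.

Book the BLI now for week two, and pilot it with wild type and your negative control, ideally lacking both PIP boxes. Immobilize Polκ and titrate PCNA, because 50 µg of full-length polymerase is only about 0.5 nmol, enough for one 200 µL well at 2.5 µM. Loading at 5 to 10 µg/mL takes just 1 to 2 µg per well. Capture through light biotinylation or a tag that PCNA lacks, and try 0.1 to 30 µM trimer in buffer with 0.02% Tween 20 and 0.1% BSA. Subtract unloaded reference sensors at every concentration. Keep loading low and equal, and report apparent affinities, since one trimer can bridge neighboring polymerases.

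Keep week three for repeats. If BLI gives no specific signal after two days, fall back on pull-downs with 1 to 2 µg of each variant, brief washes and quantitative blots. If all your changes lie within a PIP motif, fluorescence anisotropy with synthetic peptides is a good alternative that uses no polymerase, but order them now.

The same ranking by two methods would be convincing. Normal binding with poor stimulation is also informative, suggesting a defect in using the clamp on DNA.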